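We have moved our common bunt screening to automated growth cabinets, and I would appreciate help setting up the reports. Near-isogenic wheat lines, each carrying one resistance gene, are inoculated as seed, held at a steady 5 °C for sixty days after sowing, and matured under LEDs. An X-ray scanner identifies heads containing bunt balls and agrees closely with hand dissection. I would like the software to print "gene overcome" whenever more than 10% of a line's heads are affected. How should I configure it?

Those sixty days of unvarying cold stand out. Followed by indoor growth, such treatment can produce real infection above 10% in lines that resist bunt outside, however accurate the scanner is.

Have the software print "unconfirmed, field test required" instead. Reserve "overcome" for lines exceeding 10% in two seasons of replicated, autumn-sown field plots. Lines that cannot overwinter remain unresolved.

Cold is only the probable cause, and your cabinets may behave differently from a greenhouse. Run every line in both cabinet and field with one spore batch, and compare individual verdicts without applying a blanket correction.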